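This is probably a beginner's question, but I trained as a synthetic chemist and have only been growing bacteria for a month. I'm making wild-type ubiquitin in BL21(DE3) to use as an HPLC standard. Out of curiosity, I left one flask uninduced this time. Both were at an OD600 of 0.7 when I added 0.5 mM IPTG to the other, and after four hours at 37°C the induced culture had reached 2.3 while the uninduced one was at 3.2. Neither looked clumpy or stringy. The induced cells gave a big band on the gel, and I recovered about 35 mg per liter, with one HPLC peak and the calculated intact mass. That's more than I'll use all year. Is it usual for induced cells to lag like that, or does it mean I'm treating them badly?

That lag is entirely normal, and you are treating them well. IPTG switches on T7 RNA polymerase, which transcribes your gene so heavily that ribosomes, amino acids and energy are diverted from making new cells into making ubiquitin. The uninduced flask spends those resources on growth instead.

The difference is also smaller than it looks. Your induced cells went through about 1.7 doublings and the uninduced ones about 2.2. Trouble would look like a falling OD or a stringy, clearing culture, both signs of lysis. A yield of 35 mg per liter with one HPLC peak and the right mass is a successful prep, so I would keep the protocol exactly as it is.

Since you won't need to make it again for a while, three things are worth doing:

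1. Freeze the protein in small aliquots at −80°C, so that your standard stays consistent through the year.
2. Take care over its concentration if the standard is quantitative. Ubiquitin has one tyrosine and no tryptophan, so its extinction coefficient at 280 nm is only about 1,490 per molar per centimeter, and lyophilized powder includes water and counterions. Amino acid analysis gives a firmer value.
3. Keep some plasmid at −20°C and transform fresh cells next time, because expression can decline in BL21(DE3) kept on old plates.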